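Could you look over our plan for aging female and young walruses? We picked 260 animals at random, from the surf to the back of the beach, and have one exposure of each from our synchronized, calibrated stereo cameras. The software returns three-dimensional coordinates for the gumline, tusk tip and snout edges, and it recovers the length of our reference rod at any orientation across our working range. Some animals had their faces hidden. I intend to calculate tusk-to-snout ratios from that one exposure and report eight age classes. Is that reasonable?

Yes, one exposure per animal will do. Single pictures cause trouble when length is measured on a flat image, where a tusk leaning toward or away from the lens looks short and the animal is scored too young. Your coordinates include depth, and the rod confirms that orientation does not change the lengths you recover. You therefore have no need to search for a squarer pose or to warn of a downward bias from tilt.

1. Keep your random sample as drawn. It covers the full beach, which matters because dependent young cluster by the water.

2. Identify calves and yearlings from their body size.

3. For the remaining animals, calculate the distance from gumline to tusk tip as the square root of (Δx² + Δy² + Δz²). Obtain snout width or snout depth in the same way, according to which landmarks are visible, and divide the tusk length by it.

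4. Apply the matching cutoffs for females. With width, age 2 begins at 0.10, age 3 at 0.27, ages 4–5 at 0.45, ages 6–9 at 0.65, ages 10–15 at 0.94, and the oldest class at 1.27. With depth, those classes begin at 0.09, 0.36, 0.66, 1.05, 1.59 and 2.13.

5. Retain the animals whose faces were hidden, placing them visually in 0–2, 3–5 or 6+ years wherever you can. The youngest are the hardest to classify finely, so leaving these records out would make the herd seem older.

6. Report the eight-class distribution as you intended. Alongside it, give the broad totals that include the visual assignments, and say how many animals could not be placed at all.

Describe the classes as estimates, since tusk growth differs among individuals. In particular, females aged 4–5 and 6–9 often have similar ratios however accurately they are measured.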